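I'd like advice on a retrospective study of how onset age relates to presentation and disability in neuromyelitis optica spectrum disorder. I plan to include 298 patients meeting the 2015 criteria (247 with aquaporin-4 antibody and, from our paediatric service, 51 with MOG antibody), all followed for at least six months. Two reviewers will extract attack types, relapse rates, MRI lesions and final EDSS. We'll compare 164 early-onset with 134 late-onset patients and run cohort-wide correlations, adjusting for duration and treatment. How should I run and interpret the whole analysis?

Run the main analysis on the 247 aquaporin-4-positive patients, and describe the 51 MOG-positive patients separately. Pooling them would confound onset age with diagnosis.

MOG antibody disease is a distinct condition, even when it meets the 2015 criteria. Coming from your paediatric service, those patients will presumably all be early-onset, making up about 31% of that group and none of the late-onset group. They tend to have more optic neuritis and ADEM-like attacks, more resolving lesions and better recovery. Early onset would therefore look different and milder even if age had no effect. Cohort-wide correlations inherit this bias, and adjusting for duration and treatment won't remove it.

You retain 113 early-onset and 134 late-onset patients. Model age continuously as well, using logistic regression for attack types and MRI findings, negative binomial regression for relapses with follow-up as an offset, and ordinal regression for EDSS measured away from attacks. Adjust for sex, duration and treatment. Interpret the results as associations within aquaporin-4 disease, remembering that comorbidity can raise EDSS in older patients.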